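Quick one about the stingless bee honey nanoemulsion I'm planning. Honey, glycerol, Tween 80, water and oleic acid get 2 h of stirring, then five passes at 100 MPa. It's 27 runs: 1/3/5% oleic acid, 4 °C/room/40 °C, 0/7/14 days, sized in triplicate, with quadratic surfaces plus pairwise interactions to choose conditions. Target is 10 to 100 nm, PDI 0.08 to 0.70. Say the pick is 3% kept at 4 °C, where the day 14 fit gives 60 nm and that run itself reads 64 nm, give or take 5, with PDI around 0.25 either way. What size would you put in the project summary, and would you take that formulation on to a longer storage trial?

With three levels per factor, a quadratic could miss a sharp bend and suggest a false optimum. Your pick, though, is a condition you actually measured. The 4 nm gap between fit and reading lies within your 5 nm spread, while reaching the upper limit would take another 36 nm. Model error could reorder close candidates, but it won't put this one out of specification.

Slower changes matter more for what comes next. If Ostwald ripening dominates, diameter cubed grows roughly linearly with time. An illustrative rise from 55 to 64 nm over 14 days would reach 100 nm at about four months, and even growth from a negligible starting size would take roughly 50 days. Bulk oleic acid also freezes near 13 °C, so the droplets might eventually crystallise in the fridge, although 64 nm and a PDI of 0.25 suggest no important damage so far. Both are things for a longer trial to follow.

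I'd report the measured 64 ± 5 nm, PDI about 0.25, for 3% oleic acid after 14 days at 4 °C, noting the fitted 60 nm alongside. Yes, take it forward, sizing at one, two, three and six months after a consistent warm-up.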